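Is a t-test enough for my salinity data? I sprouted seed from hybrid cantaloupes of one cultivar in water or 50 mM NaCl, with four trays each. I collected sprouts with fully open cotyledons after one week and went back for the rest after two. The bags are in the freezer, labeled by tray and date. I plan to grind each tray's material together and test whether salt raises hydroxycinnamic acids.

You could end up reporting an increase that happened in no sprout. Late melon sprouts can be several times richer in these acids, and salt can make more sprouts late. A blend measures C = (1 − w)E + wL, where E and L are the early and late concentrations and w is the late fraction of dry mass. Suppose E = 1 and L = 4. Moving w from 0.2 to 0.4 lifts C from 1.6 to 2.2 with no chemical response at all.

Leave those bags unmixed. Freeze-dry, weigh and extract each one, using about 0.1 g. Replace the t-test with this mixed model:

`concentration ~ salt * cohort + (1 | tray)`

Compare salt with water among early sprouts, then among late ones, since their responses may differ. Give w for both treatments. For a tray figure, calculate C, then recalculate it with the control's w to see what the shifted mixture contributed.

Support for this is limited and cultivars vary, so examine your own cohorts compound by compound. Total phenolics can hide opposing differences.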